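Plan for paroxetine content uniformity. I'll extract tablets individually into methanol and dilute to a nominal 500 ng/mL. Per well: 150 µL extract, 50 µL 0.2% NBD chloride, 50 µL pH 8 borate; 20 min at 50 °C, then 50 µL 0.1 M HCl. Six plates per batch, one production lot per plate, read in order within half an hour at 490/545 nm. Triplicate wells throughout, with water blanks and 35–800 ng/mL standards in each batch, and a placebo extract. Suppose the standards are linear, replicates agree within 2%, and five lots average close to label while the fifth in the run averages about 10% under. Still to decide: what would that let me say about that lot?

I could say that the fifth lot most likely contains about 10% less paroxetine than labelled, and should be flagged as low.

The thing to weigh is that each lot has its own plate, so lot and reading order go together. If the NBD product faded, or methanol evaporated while plates waited, the signal could drift and look like a difference between lots. But drift would produce a trend through the run. To take 10% off plate five, it would have to be visible on plate four and at least as large on plate six, and both read close to label. The acid also stops the derivatisation and suppresses fluorescence from hydrolysed reagent, and all the readings fall within half an hour. Timing doesn't explain this pattern.

More generally, five separate plates landing near label against the same standards show that ordinary plate-to-plate variation is well below 10%. The shortfall is about five times the spread between replicates and is averaged over individually extracted tablets. A reading near 450 ng/mL sits comfortably inside the linear range, and the placebo checks for signal from excipients.

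Low average content and poor uniformity are separate findings, so I'll calculate each tablet's percentage of label from its triplicate wells, then take the mean and standard deviation across tablets. For ten tablets averaging 90%, the usual pharmacopoeial acceptance value is 8.5 plus 2.4 times that standard deviation, with a limit of 15. The lot would pass the first stage only if the tablet-to-tablet standard deviation were about 2.7 percentage points or less. Otherwise, I'd test twenty more.

I'll record the lot as approximately 90% of label, give its acceptance value, and send it through the normal confirmation for a low result before any release decision.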